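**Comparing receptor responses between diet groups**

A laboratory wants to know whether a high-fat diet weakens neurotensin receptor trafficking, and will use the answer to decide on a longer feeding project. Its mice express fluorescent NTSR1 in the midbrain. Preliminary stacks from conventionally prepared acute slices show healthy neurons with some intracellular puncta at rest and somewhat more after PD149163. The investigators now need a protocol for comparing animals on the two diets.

Most people would recover all slices identically, subtract baseline counts, and compare the increases. However, slicing probably releases endogenous neurotensin, which internalizes receptors before the first image. Subtraction cannot restore the depleted surface pool. If diet changes peptide stores, unequal depletion could even pass for a trafficking difference.

The essential measure is to keep slices from both groups in a reversible antagonist until imaging. Carryover does not prevent a clear response to a high agonist concentration.

1. Cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. Recover them in that solution for 30 minutes at 33 °C, then hold at room temperature. **Include 1 μM SR48692 throughout holding.** Adding it during warm recovery is also reasonable.
3. At imaging, move one slice into drug-free, carbogenated ACSF at 31–34 °C. This uses the same recipe without sucrose and with 125 mM NaCl, 2 mM CaCl₂ and 1 mM MgCl₂. Match washout times between diets.
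4. Collect a baseline stack, apply 10 μM PD149163, and image every 15 minutes for an hour. Judge vesicle-sized puncta against each slice's starting count, which will rarely be zero.
5. Include untreated slices and slices left in antagonist. Their counts should stay level or dip, with stimulated slices separating within 15–30 minutes.
6. Between runs, replace parts that touched agonist. Rinse those that touched antagonist with 70% ethanol and then water.

Average the changes within each mouse before comparing diets. Support for the pretreatment is limited and qualitative, so first pilot it against ordinary recovery. Lengthen the washout if well-labeled membranes respond slowly. Residual antagonist could distort potency, onset and low-dose responses, so base the project decision on the high-dose response.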